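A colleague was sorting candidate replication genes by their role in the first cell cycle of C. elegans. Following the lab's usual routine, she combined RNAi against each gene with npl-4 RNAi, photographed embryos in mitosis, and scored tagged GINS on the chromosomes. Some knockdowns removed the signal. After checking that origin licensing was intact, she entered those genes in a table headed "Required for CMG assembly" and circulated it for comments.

The heading claims more than the images show. Losing a helicase activator, such as SLD-2, can also leave mitotic chromatin nearly bare, even though CMG formed earlier. Perhaps inactive CMG is unstable, but that is unproven, and nobody knows how often this assay misleads. Her licensing check cannot separate the two explanations.

She should retest each hit without npl-4 RNAi, recording GINS and histone in the female pronucleus from the close of meiosis II until the chromatin disperses. Either defect prolongs condensation, because unwinding drives dispersal. The deciding measurement is GINS on those compact chromosomes relative to the nucleoplasm, with cutoffs taken from untreated, dnsn-1 RNAi (assembly-defective) and mcm-10 deletion (activation-delayed) embryos.

A gene belongs in her table if the delay comes with no chromosomal GINS despite a normal nuclear pool. A delay with persistent GINS makes it a likely activator, once CDC-45 is also shown to be bound. She should add that a protein essential for assembly could have a further role in activation, which this test cannot reveal.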